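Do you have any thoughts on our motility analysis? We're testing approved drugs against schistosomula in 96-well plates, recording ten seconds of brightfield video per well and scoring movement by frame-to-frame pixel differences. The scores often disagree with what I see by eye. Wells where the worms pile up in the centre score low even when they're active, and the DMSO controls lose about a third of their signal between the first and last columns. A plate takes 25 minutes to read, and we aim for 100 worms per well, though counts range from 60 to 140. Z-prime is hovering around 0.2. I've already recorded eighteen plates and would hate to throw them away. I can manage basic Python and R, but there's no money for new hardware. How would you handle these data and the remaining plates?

Keep the eighteen plates, because reanalysing the videos should rescue much of the data. I'd suspect the score first, since pixel differences depend on worm number and overlap, and then cooling during the read.

For the existing videos, I'd try this on two plates using OpenCV or scikit-image:

- Correct for brightness flicker, segment the worms and count changed pixels above a noise threshold set from dead worms. Compare frames about 0.2 to 0.5 seconds apart to catch slow movements.
- Divide by worm area to allow for the varying counts. Clumps will still underscore, so measure worms outside them where possible and flag badly piled wells for scoring by eye.
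- Plot DMSO scores against read order, fit a simple trend per plate and divide each well by its predicted control value. If controls sit only in the outer columns, check the trend against the sample wells, provided most drugs are inactive and their layout is unrelated to class.
- Validate against about 50 wells scored blind, then fix the settings and recalculate Z-prime for every plate.

To identify the drift, read a DMSO plate forwards, rewarm it and read it backwards. If the decline follows read order, it's cooling or pH rising outside the incubator. If it stays with position, look at evaporation, dispensing or illumination.

For the remaining plates, these changes cost little:

- Use flat-bottomed wells with about 50 to 60 worms, resuspending the stock before each column. Avoid swirling, which gathers them in the centre.
- Add 10 to 25 mM HEPES and read a quarter of the plate at a time, rewarming between blocks. Five-second videos may suffice, which you can test by trimming existing ones.
- Spread DMSO and killed controls across every block.

Aim for a Z-prime near 0.5. Old plates that stay near 0.2 can still nominate strong hits, so retest those generously with dose responses, and repeat only plates whose controls overlap. Check hits for morphology too, since some drugs damage worms without slowing them.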